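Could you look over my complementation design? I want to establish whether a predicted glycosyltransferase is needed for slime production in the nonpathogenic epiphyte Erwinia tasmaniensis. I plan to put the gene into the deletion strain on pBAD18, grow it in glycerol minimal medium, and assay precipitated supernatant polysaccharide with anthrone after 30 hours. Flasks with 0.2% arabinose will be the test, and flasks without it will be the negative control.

Make the flasks without arabinose a second test, and use the deletion strain with empty pBAD18 as your negative control. For EAMY_2231, a putative glycosyltransferase of E. amylovora, the uninduced plasmid brings secretion back to wild-type levels, while the induced one leaves it near mutant levels. Background transcription is the likely source of that rescue. Nobody can assume your gene will match, but if it does, your design would read success as failure.

Keep the medium free of glucose, which represses the promoter. Grow replicates of both plasmid strains at zero and 0.2% (w/v) arabinose beside the wild type, and retain both conditions for any additional traits.

Should induced rescue disappoint, grow wild type carrying gene or empty vector both ways, measuring growth and polysaccharide per cell density. A drop in either against induced empty vector demonstrates harm without identifying its mechanism, and means the induced failure cannot exclude your gene.

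If neither condition rescues, try intermediate doses or the native promoter before deciding. If either rescues reproducibly, accept complementation and use that condition for your anthrone assays.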